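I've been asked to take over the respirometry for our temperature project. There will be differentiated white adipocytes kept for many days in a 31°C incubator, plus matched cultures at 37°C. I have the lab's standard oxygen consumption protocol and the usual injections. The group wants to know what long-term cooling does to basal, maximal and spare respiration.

My instinct is to run everything at 37°C, but that means rewarming only one group. The basal increase should survive, at around 2.5-fold. A higher maximum might not, and I'd end up claiming that cooling eats into reserve without building capacity.

So above all I need four conditions, with both cultures measured together at 31°C and both at 37°C. I'll give each plate about 90 minutes without CO2 at its run temperature, and check FCCP doses around 1 µM in all four. Cell numbers will have drifted, so I'll express rates per unit of DNA. Each well gets its own rotenone/antimycin subtraction, since that background may be higher in adapted cells at 31°C. Spare is then maximal minus basal.

For each parameter, I'll compare cultures within a run temperature and test the culture-by-assay interaction. If basal nearly equals maximal in the rewarmed cells, I'll suspect a hidden gain.

This effect is known from just one lab's mouse adipocytes, so I'll let our own plates tell me how large it is.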